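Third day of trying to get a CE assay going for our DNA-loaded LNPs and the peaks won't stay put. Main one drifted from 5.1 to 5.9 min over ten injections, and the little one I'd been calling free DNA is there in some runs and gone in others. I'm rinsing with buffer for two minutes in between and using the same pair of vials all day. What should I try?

Start with fresh buffer vials and a proper wash between runs. The likeliest cause is lipid building up on the capillary wall and changing the electroosmotic flow, which two minutes of buffer won't undo. Close behind is electrolysis shifting the pH in vials used all day.

Assuming bare silica, recondition at about 20 psi with water, isopropanol, water, 1 M NaOH and water for five minutes each, then buffer for fifteen. Between injections, use two minutes of 0.1 M NaOH, one of water and three of buffer, adding an isopropanol wash if drift persists. If the capillary is coated, follow the maker's cleaning procedure instead, because hydroxide can ruin it. Rinse from a separate vial, replace the running pair every three to five injections, and keep their levels equal.

To see which cause matters, change only the vials before you clean anything. If the peak returns to 5.1 minutes, it was the buffer, and if it takes the wash, it was the wall. Overlay your existing current traces too, since a changing current suggests buffer or temperature, while steady current with drifting peaks suggests the wall.

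I wouldn't call the small peak free DNA yet. It could be real DNA slipping past the end of the run or hovering at the detection limit, but carryover, bubbles and aggregates also come and go. Double the run time and inject a blank, naked plasmid, your sample, a plasmid-spiked sample and another blank. Free DNA should grow with the spike and disappear after DNase treatment. Very narrow spikes at random times suggest bubbles or aggregates, so filter and degas the buffer, but leave the sample unfiltered.

Then discard two conditioning runs and try six replicates with a mobility marker, aiming for migration times within about 2% RSD. If they still wander, move to a neutral-coated capillary at reversed polarity, and use PicoGreen with and without Triton for encapsulation in the meantime. Make the same switch if the spike only enlarges the main peak, since at positive voltage with pressure, free plasmid can run with the particles. About −10 kV with 0.6 psi forward pressure should bring it out ahead of them.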